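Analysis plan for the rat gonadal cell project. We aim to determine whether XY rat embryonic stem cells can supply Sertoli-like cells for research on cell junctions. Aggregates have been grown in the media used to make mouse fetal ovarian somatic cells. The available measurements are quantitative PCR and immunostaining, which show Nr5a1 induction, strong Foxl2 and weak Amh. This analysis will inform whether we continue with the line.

A hasty report would declare the line incapable of Sertoli differentiation, yet these media feminize XY mouse cells too. We will defer judgment until we have added the WNT inhibitor IWR1 at 20 μM on day 4, alongside the existing 20 ng/mL BMP4 and 2 ng/mL FGF9, in 10% KnockOut Serum Replacement. BMP4 remains despite its ovarian role in embryos, because suppressing WNT suffices in mouse cultures. Transfer to rats is unproven, so we will compare treated and untreated aggregates on day 8 and later, looking for increased Amh and decreased Foxl2.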